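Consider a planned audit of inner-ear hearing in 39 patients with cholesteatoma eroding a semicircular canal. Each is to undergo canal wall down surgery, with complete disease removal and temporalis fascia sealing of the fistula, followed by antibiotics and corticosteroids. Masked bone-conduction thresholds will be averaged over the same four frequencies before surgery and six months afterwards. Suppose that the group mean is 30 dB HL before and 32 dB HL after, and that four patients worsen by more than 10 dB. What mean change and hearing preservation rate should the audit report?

Your design compares the same patients at the same frequencies, and masked bone conduction is the appropriate routine measure of cochlear function. Canal wall down surgery can alter air conduction considerably, so it is right to keep that out of this endpoint.

One question is whether six months is too early. Temporary shifts from drilling, inflammation and packing generally settle over weeks to a few months, and serious cochlear injury from opening a fistula usually appears early. An occasional patient might cross the 10 dB boundary later, moving the rate by about 2.6 percentage points, but several would have to move in the same direction to alter the overall picture. That is unlikely, and a longer interval would add the effects of ageing and recurrent disease. Six months is a reasonable endpoint, provided you state it.

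Bone conduction also depends slightly on middle-ear mechanics, so removing disease or changing the ossicular chain can shift thresholds without any cochlear change. These shifts are usually a few decibels, concentrated around 2 kHz and diluted by a four-frequency average. They are a reason not to interpret a 2 dB difference as proof of cochlear injury, but are unlikely to create or conceal many losses above 10 dB.

The audit should report a mean bone-conduction deterioration of 2 dB, from 30 to 32 dB HL, and hearing preservation in 35 of 39 patients, or 89.7%, defined as worsening of no more than 10 dB at six months. The 95% confidence interval for that rate is roughly 76% to 96%. Four patients, or 10.3%, deteriorated beyond the criterion, and I would list their individual losses, including any dead ear, because the mean hides their severity. The fair reading is that inner-ear hearing changed little on average and was preserved in about nine patients out of ten.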